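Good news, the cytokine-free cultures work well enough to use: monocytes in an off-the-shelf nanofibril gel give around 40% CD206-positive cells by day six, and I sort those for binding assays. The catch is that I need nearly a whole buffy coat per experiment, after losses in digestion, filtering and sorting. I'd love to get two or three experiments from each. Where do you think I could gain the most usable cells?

Check your gel's surface chemistry first. Off-the-shelf anionic cellulose is usually carboxylated, and phosphorylated fibrils can induce CD206 in roughly twice as many cells. Try them at 0.5%, adding 10× PBS and concentrated cells so the gel is barely diluted. This may vary with supply and donor, so compare live CD206-positive yield and binding against your current gel using one donor's cells.

Then work on recovery, because macrophages trapped in undigested fibrils get thrown away on the filter. Count live cells at seeding, after digestion, after filtering and after sorting, then tackle the biggest drop. I'd try these in order:

1. Digest more completely. If the gel is cellulose, compare your current cellulase dose with twice that, at 37°C, breaking the gel up with a wide-bore tip first. Check that CD206 staining and binding survive, and recheck digestion with any new gel.
2. Recover the stuck cells. Rinse wells with cold PBS containing 2 mM EDTA and 0.5% BSA, use low-binding tubes, and wash a pre-wetted 70 µm strainer through twice. DNase before the EDTA helps with stringy clumps.
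3. Skip sorting if binding is read by flow. Co-stain and gate on CD206, which also gives you an internal negative population. Use a non-blocking antibody if your ligand binds CD206.
4. If you need purified cells, use a 100 µm nozzle, low pressure and serum-coated collection tubes, or try magnetic enrichment when lower purity is acceptable.
5. Shrink the assay. About 20,000 to 50,000 cells per well is often enough for flow.

M-CSF could improve survival, but it changes the phenotype you've established, so I'd keep it as a last resort. Once yield improves, freeze monocytes in experiment-sized aliquots, checking one thaw against fresh cells.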